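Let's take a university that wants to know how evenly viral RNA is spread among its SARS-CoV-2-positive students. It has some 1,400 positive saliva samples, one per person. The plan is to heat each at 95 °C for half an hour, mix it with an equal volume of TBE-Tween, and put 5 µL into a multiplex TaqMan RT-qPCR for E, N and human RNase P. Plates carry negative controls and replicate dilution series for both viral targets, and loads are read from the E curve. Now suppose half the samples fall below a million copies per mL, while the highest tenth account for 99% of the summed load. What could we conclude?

The RNA starts in saliva, inside virions, infected cells and debris. Collection captures a variable portion, heating releases it while degrading some, and viscous material may stay behind during pipetting. The buffer dilutes every sample equally, leaving 2.5 µL of saliva per reaction, where inhibitors may reduce conversion to cDNA. Uniform losses cancel in a share, while variable ones plausibly add severalfold scatter. For the top tenth to hold 99%, however, its mean must be about 900 times that of the rest, far beyond what such scatter would create. RNase P helps flag gross failures.

Next, the cDNA is amplified, and primer efficiency could affect which samples look high. Reading E against its own dilution series accounts for that efficiency, and a residual slope error would change the spread modestly without reordering samples. A primer-site mismatch could depress particular samples, but would show as disagreement with N. A million copies per mL is about 2,500 per reaction, so the median lies comfortably above the detection limit.

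Finally, the signal becomes a copy number, which includes subgenomic and noninfectious RNA. That is acceptable for a question about viral RNA, although it does not count infectious particles.

The supported conclusion is that salivary viral RNA is extremely unevenly distributed: about 140 students held nearly all of the summed load at sampling, and the lower half contributed almost nothing. The exact percentage depends on the few highest samples. Because each student was caught at one stage of infection, it does not show that the same people stay high or cause 99% of transmission.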